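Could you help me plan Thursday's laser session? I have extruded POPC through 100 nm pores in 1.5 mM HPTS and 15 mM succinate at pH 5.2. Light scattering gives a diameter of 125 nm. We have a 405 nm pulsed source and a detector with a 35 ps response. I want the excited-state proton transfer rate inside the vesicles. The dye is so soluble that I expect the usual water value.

Plan for about 5 ns⁻¹, roughly half the water value. Even in a wide lumen, your millimolar dye faces a large excess of inner-leaflet lipid, so weak association could slow it.

1. Gel-filter immediately before measuring. This matters most, because external dye otherwise dominates and appears to confirm your expectation.
2. Record free dye, unfiltered vesicles and filtered vesicles at 450 nm in identical buffer. Only the last should be markedly slower. If it also gives 9 ns⁻¹, check for leakage or poor separation.
3. Fit the initial decay with your instrument response, starting at 5 ns⁻¹ and letting the rate float between 2 and 12 ns⁻¹. Report it as effective, since free and associated dye may both contribute.
4. Examine the recombination tail separately, after multiplying the intensity by exp(t/5.5 ns).

The expected rate rests on little evidence, and binding is an inference. Test it with anisotropy and by varying loading and salt. If you later want proton transfer at the membrane surface, switch to a lipid-tethered dye, because trapped HPTS can miss changes there.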